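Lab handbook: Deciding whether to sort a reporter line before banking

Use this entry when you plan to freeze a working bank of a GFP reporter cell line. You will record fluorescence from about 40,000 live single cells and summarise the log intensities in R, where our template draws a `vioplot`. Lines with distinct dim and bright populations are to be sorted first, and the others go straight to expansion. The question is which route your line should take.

A glance at the template figure could send a mixed line into the freezer. Default `vioplot` shows two equal Gaussian populations as one body when they sit about 2.5 within-group standard deviations (SD) apart, and tens of thousands of events do not cure this. Steps 2 and 3 are therefore the essential ones.

1. Export per-cell values and keep the log intensities unrounded as `x`. Rounding creates ties that can distort the test.

2. Run `diptest::dip.test(x)`. Hartigan's dip test looks for departure from a single mode without relying on a drawn curve.

3. Plot `x` again using `DataVisualizations::MDplot` or ggplot2's `geom_violin`. Both resolve large, equal Gaussian populations from about 2.5 SD. That figure is not established for unequal or skewed populations, but the check is quick, so run it on every line.

4. Compare the shape with `quantile(x)` and `range(x)`, and discount slight wiggles, which even `MDplot` may exaggerate. Do not swap in default histograms, ridgeline plots or bean plots. They can show peaks that do not exist and prompt a needless sort, and the last two also spill past hard limits.

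5. When the test and plot disagree, generate uniform, single-population and two-population data at your event count, with gaps of 2 to 3 SD and about 100 repeats of each setting. Put them through the same functions. You will see what gap is detectable and which method misses or invents modes for those shapes, and so which to follow.

6. When neither indicates several modes, record "no evidence of multimodality" and expand the line. Avoid "homogeneous", because equal Gaussian populations under 2 SD apart share one peak.

7. When the p-value is small and the new plot has clear dim and bright peaks, overrule the template figure. Record multimodality with the test and plotting function used, and sort before banking.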